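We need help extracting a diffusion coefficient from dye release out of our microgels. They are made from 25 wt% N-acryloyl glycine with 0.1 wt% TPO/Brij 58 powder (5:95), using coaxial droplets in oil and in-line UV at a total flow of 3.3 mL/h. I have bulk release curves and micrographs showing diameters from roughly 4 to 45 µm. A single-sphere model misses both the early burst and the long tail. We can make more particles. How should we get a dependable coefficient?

A burst followed by a tail arises naturally when small and large spheres release together. Diffusion time scales with radius squared, so your sizes span roughly a hundredfold in release time. Extra fitting terms could conceal that, so first remake the particles.

The spread probably starts with your initiator powder. It is mostly surfactant, and 0.1 wt% can reduce interfacial tension enough to cause jetting.

1. Find the lowest reliably gelling loading by tenfold dilutions in photorheology, or start at 0.001 wt% powder. For that, mix 10 mg into 10 g of water and use 10 mg per gram of aqueous phase.

2. Retain 25 wt% monomer, near pH 3 and calcium-free. Provide about 20 minutes of UV, and at least ten film gel times. Twenty minutes requires 1.1 mL of illuminated tubing at your flow.

3. Confirm steady dripping, FTIR conversion and a diameter CV below 10% across about 100 particles, since these settings may not transfer between devices. Correct undercuring with longer exposure first.

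4. Repeat the release measurement and fit it using the swollen radius in your release medium.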